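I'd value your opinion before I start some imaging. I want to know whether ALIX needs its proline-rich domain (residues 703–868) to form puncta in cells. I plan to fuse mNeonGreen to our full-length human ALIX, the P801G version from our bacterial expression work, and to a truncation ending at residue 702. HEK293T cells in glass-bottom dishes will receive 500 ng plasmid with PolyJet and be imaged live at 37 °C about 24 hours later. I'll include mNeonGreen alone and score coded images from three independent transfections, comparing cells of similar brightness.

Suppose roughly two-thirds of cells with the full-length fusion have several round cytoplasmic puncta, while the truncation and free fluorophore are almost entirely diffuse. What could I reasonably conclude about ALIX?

ALIX has folded Bro1 and V domains followed by a disordered tail rich in proline and tyrosine. Tails like this generally drive assembly through many weak contacts spread along the sequence, helped by short motifs that bind partners. Your truncation removes all of that while leaving the folded domains. Since mNeonGreen is monomeric and you are comparing cells of similar brightness, neither the tag nor expression level should account for a large difference.

The detail I pause over is P801G, since it lies in the region you are testing. To mislead you, it would have to make an otherwise diffuse protein form puncta in most cells. Single substitutions can shift condensation, particularly when they change charge or aromatic content, but this one changes neither. It replaces one of many prolines in a 166-residue tail with another residue that favours disorder, leaving every tyrosine in place. It does sit at the ALG-2-binding region, but I would expect it, if anything, to weaken that interaction, which is an unlikely way to create puncta. A modest shift in the concentration at which puncta appear is conceivable. That would hardly explain two-thirds of cells against almost none, so I would use the construct and state the substitution in your methods.

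You could reasonably conclude that residues 703–868 are required for ALIX to form cytoplasmic puncta efficiently when expressed in HEK293T cells, and that the Bro1 and V domains alone are insufficient at comparable levels. That fits a model in which the proline-rich domain drives condensation. Go ahead as planned, and report the fraction of cells with puncta and the number per cell for each of the three transfections.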